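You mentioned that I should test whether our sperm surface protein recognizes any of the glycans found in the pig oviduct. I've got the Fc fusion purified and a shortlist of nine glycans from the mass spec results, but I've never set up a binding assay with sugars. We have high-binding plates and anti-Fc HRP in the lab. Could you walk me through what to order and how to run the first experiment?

Order your nine as both polyacrylamide (GlycoNZ sells many) and albumin conjugates where available, since a glycan can bind on only one carrier. Albumin conjugates often offer longer glycans too. Add both sugar-free carriers and an unrelated Fc fusion as negatives.

Coat triplicate wells with 50 µl at 10 µg/ml in carbonate buffer, pH 9.6, overnight at 4°C. Block for an hour with 1% BSA, avoiding milk, which contains competing sugars.

Use Tris-buffered saline with 2 mM calcium chloride and 0.05% Tween for dilutions and washes. Add each fusion at 1, 5 and 20 µg/ml for two hours at room temperature, wash three times, then add anti-Fc HRP for an hour. Wash, develop with TMB, stop and read at 450 nm. Subtract the matching carrier's signal.

Confirm coating with a matching plant lectin. If your protein gives nothing, premix it with the anti-Fc to boost avidity. Before ruling out a glycan, try both carriers at 4°C and check binding to oviduct epithelium, since coated sugars may be out of your protein's reach.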